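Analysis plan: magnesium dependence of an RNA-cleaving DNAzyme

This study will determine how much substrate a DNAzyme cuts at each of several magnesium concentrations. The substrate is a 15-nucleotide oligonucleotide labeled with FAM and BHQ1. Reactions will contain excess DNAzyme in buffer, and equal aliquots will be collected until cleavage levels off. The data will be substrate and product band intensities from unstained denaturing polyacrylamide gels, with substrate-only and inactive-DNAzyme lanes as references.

Band intensities will be converted to molar fractions using a brightness ratio estimated within the gel. Ratios from cuvette measurements or FRET theory will not be used, since they can severely understate cleavage. Electrophoresis under denaturing conditions can remove most BHQ1 quenching, leaving substrate more than half as fluorescent per mole as product. Chemical modification is suspected rather than established, and the extent may differ between probes.

For a time course that follows first-order kinetics, we will fit background-subtracted product P and substrate S jointly, sharing the rate constant k:

P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt)

Here Pmax is the product plateau, S0 is the initial substrate signal and C is the substrate plateau. The brightness ratio is f = Pmax/(S0 − C), which allows for incomplete cleavage. Every fraction cleaved will then be calculated as P/(P + f × S).

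We will accept the calibration if P + f × S remains level over time. An upward trend will indicate that f is too small, while a downward trend will indicate excessive f or sample loss.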